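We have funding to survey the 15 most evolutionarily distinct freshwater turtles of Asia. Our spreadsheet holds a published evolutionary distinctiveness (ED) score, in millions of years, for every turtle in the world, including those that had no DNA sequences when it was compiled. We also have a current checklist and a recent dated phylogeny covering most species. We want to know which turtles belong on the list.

Begin with how a score arises. Each branch's length L is divided among its n descendant species, so ED = Σ(L/n) from root to tip. A species outside the tree has no such path, and its score must be imputed.

Imagine two sampled species that split 10 million years ago, on a stem 12 million years long. Ignoring deeper branches, each scores 10 + 12/2 = 16. A missing third species, which split from one of them 8 million years ago, deserves 8 + 2/2 + 12/3 = 13. The genus mean awards it 16, overlooking the extra sharing. Dividing the existing total awards it about 11, overlooking its own branch.

Thus the rule influences the direction of error. Hybrid rules can balance on average yet still misjudge species that are really missing. Omission also raises sampled relatives' scores, but across a whole tree that shift can be slight. The remedy is therefore to impute positions and let scores follow.

1. Label each score as tree-derived or imputed, noting the rule. Count imputed species above or near fifteenth place, and inspect those far below.
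2. Fix the molecular topology for all turtles, constrain missing species to their genus or family, and sample complete dated trees, for example using PASTIS and MrBayes with a pure-birth prior.
3. Run picante::evol.distinct with type = "fair.proportion" on each tree.
4. Rank by median ED, then filter to Asian freshwater species. Record how often each qualifies, remembering that oversplitting lowers ED.
5. Evidence for these biases is limited and mixed, so plot old against new scores and calculate median log(old/new) by method and clade. If tree-derived scores leave the 1:1 line, examine dating and sampling.

If you cannot recalculate, rank tree-derived scores and assess the others independently. ED is at least the terminal branch length, so a split from the closest living relative older than the cutoff supports admission. Without evidence either way, list a species as unresolved.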